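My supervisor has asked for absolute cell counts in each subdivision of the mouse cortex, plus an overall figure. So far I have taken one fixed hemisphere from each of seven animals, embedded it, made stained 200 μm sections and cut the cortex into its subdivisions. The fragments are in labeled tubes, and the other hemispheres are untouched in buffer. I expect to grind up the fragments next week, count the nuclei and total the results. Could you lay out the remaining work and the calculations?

A straight total could miss roughly 25-30% of the cells, and the subdivision counts would be low along with it. Each cut, trim and transfer probably sheds a little material, although the share due to each is unknown. Neither a complete set of tubes nor repeatable counts will expose the shortfall. Your untouched hemispheres let you measure it.

1. Pool the fragments by subdivision within each animal. Homogenize each pool in a measured volume, for example 500 μl with DAPI, and load the counting chamber directly from the homogenizer. Concentration times volume gives the raw count.

2. Take the cortex out of each remaining hemisphere without sectioning it. Reproduce the outer borders and white matter handling you used on the sections, because extra tissue here would look like loss there.

3. Homogenize and count that cortex whole. This number needs no adjustment.

4. Work out a separate factor for each animal: F = whole-cortex count / sum of its subdivision counts.

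5. Multiply that animal's subdivisions by F. Take group means afterward.

6. Look for similar factors across the seven animals, and review the dissection of any outlier. Expect something near 1.4, although the evidence behind that figure is limited and your own measurement takes priority.

7. Test the whole-cortex counts against independent values for the same anatomical territory. Do not cite the match between corrected sums and whole counts, since the arithmetic forces it.

8. Give your supervisor the raw counts, factors and corrected counts together.

Explain that the calculation treats left and right as equal and takes every subdivision and cell type to have lost the same proportion. It restores the overall scale without changing regional percentages, so any selective loss remains. If the spare hemispheres prove unusable, apply 1.4 with a range of at least 1.25-1.6, and describe the results as estimates based on a borrowed factor.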